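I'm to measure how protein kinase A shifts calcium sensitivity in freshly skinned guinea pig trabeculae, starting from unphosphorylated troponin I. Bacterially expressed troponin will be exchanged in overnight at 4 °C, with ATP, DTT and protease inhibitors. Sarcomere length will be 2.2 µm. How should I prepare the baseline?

Degradation is the obvious worry, but the inhibitors should cover that. What bothers me is leaving a substrate for hours with tissue enzymes and their fuel. Cold only slows such mixtures, so product accumulates. Mouse blood on ice can lose most of its plasma arginine within hours, probably to an enzyme.

My substrate is the incoming troponin. In rat, this exchange can leave troponin I near 0.9 mol phosphate/mol, probably through retained kinases. For guinea pig that's only a suspicion, but it would shrink my measured shift.

I'll check exchanged tissue on a Phos-tag blot. Unless phosphorylation is already low, I'll dephosphorylate last: three rigor washes to remove ATP, three with 1 mM MnCl₂ and no EGTA, then 3,000 units/mL lambda phosphatase in that buffer for an hour at room temperature, aiming below 0.1 mol/mol. After three ten-minute washes in relaxing solution, I'll record straight away.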